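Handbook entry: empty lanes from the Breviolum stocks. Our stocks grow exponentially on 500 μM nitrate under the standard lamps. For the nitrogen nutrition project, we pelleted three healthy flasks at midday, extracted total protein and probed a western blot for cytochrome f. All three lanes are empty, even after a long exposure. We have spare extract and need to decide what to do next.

Recording these cells as lacking the protein would mistake a technical fault for biology. Empty lanes can be genuine when the target is nitrate reductase, which is often undetectable in Symbiodiniaceae growing steadily on nitrate. That enzyme calls for nitrogen depletion, nitrate resupply in the light and harvest within hours. Here the target is cytochrome f, which photosynthesizing cells carry in readily detectable amounts. Leave the cultures as they are and troubleshoot normally.

1. Stain the membrane for total protein, because this shows whether any sample reached it.
2. If it is bare, stain a gel of the spare extract. Plenty of protein points to failed transfer, while little protein points to poor cell breakage or sample loss.
3. If transfer was good, check that the secondary antibody matches the primary, and use fresh antibody dilutions and substrate. Any of these can blank a whole blot.
4. Rerun beside an extract that has worked before, looking near 32 kDa. A band in that lane alone points to your extraction, while another empty blot points to detection.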